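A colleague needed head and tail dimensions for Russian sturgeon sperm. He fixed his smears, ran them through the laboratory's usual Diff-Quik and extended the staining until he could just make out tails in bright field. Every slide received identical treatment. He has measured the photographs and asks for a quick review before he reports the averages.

Fixation does not protect these sperm heads from swelling in Diff-Quik, so his head measurements are probably too large, however consistent the processing. Briefer staining would hide the tails, and plain eosin also causes swelling.

He should remeasure using new smears and Spermac, which shows both structures. The sequence is fixative for 5 minutes, air-drying at 37 °C for 15, and A, B and C for 1 minute each, with tap water rinses after each and a final drying. As supporting evidence is sparse, he should first check a few heads against unstained cells.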